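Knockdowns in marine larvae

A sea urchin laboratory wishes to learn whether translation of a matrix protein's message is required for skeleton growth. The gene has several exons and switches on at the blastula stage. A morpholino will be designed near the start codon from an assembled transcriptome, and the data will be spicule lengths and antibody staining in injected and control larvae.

A transcriptome conceals exon boundaries, and weaker staining cannot distinguish failed translation from faulty splicing. Morpholinos inside internal exons can cause skipping in zebrafish and human muscle cells. Sparse Xenopus evidence shows that those bridging junctions can cause intron retention with only about 12 contiguous bases paired. The urchin oligo needs its own test.

Locate the target in genomic sequence, noting internal exons and nearby junctions. Then perform RT-PCR at the experimental dose. Flanking-exon primers detect a shorter, skipped product, while primers across the intron detect a longer, retained one. Long introns need an internal primer as well.

Because DNA and normal precursors resemble retention, use DNase, include a control lacking reverse transcriptase, and demand enrichment over control-injected siblings before sequencing. Quantify normal message against a reference, since abnormal RNA may decay, although a decline alone is inconclusive. Confirm the skeletal defect with a non-overlapping oligo and examine close paralogues' splicing.

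If abnormal RNA is enriched, treat the reagent as a splice blocker, with translation block an additional possibility.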